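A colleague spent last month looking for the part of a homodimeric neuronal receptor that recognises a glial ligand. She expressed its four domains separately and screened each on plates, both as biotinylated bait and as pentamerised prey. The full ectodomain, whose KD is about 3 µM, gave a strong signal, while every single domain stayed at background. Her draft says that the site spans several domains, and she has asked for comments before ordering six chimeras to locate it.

The chimeras should wait until all four domains have been tested by surface plasmon resonance (SPR). So far, she can say only that binding was not detected on plates. An isolated domain of a homodimer can be negative in both orientations yet retain nearly full affinity on a chip, so saving SPR for hits can discard the answer.

Splitting the receptor may break a dimer that pentamerisation does not restore. A chip might let fragments pair again, and SPR needs no washes, but neither explanation is established.

She should proceed as follows.

1. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Load each domain and the full ectodomain to a target of reference capture × construct mass / reference mass.
2. Gel-filter the ligand immediately before use, preferably as a monomer, because aggregates and multimers exaggerate affinity.
3. Inject roughly 0.3 to 30 µM, at about 20 µl/min for equilibrium and 100 µl/min for kinetics.
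4. Subtract the reference and fit the plateaus to R = Rmax × C / (KD + C), with C the ligand concentration. Compare KD and dissociation rate with those of the immobilised full ectodomain.
5. Compare fitted Rmax with captured response × ligand mass / fragment mass. A low ratio with a normal KD suggests that only some molecules are active.
6. Retest negatives at higher density against a matched reference.
7. Confirm that duplicate injections superimpose after regeneration, then repeat with independent preparations.

Specific, saturable binding near the intact affinity would place the main site in that domain, although it would not show that dimerisation is dispensable. If everything remains negative, she should examine folding and oligomeric state, then make adjacent pairs and forced dimers, since some tandem repeats bind only together. This advice rests on a single receptor, so how often plates miss a domain, and how reliably SPR recovers it, are unknown.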